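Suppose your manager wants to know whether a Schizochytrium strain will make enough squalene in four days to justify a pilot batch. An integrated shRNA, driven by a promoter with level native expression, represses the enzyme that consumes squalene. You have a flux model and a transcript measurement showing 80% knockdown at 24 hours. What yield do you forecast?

Hold that knockdown constant and you risk overselling the yield. Silencing fades in this host even with level promoters, possibly because it lacks the amplifying enzyme RNA-dependent RNA polymerase. Providing that enzyme recovers around 20% at 96 hours, our tentative guide to the loss. So let knockdown slide from 80% to about 60%. If enzyme capacity follows transcript, the capacity to consume squalene doubles. The evidence for that size is thin, so rerun with losses of 5–35 points. If the pilot decision changes, measure late knockdown first.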